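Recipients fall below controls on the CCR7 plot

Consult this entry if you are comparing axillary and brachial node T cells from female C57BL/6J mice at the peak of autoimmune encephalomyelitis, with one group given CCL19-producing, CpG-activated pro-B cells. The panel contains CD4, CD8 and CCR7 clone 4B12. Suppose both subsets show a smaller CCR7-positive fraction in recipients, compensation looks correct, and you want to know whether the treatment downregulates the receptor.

Cause: In these nodes, CCL19 occupies CCR7 and masks it from the antibody, so ordinary staining does not measure receptor abundance. A brief acid wash largely removes the difference from controls. Results differ between labs, so check your own cells as follows.

Action:

1. Split fresh samples from both groups in two.
2. Expose one aliquot to 0.2 M acetic acid with NaCl. Confirm the salt against an established stripping protocol, because it is given as 0.5 mM for this method while 0.5 M is usual. The exposure is not optimized, so begin with 15–60 seconds on ice.
3. Handle the other identically in neutral buffer, since receptor recycling during handling could also add signal.
4. Restore neutral pH, Fc-block for 10 minutes at room temperature, and apply the panel with isotype controls.
5. Compare CCR7-positive percentages under both conditions, shortening the wash if controls lose staining.

Resolution: Expect recipients to approach controls after acid but not after the mock wash. When they do, show both results and describe the dimming as masking.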